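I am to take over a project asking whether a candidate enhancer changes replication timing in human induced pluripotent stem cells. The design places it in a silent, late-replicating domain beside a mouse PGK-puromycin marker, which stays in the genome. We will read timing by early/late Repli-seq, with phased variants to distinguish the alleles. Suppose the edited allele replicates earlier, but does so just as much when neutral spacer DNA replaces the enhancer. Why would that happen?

The usual approach is to compare the knock-in with its parent and credit the enhancer, but that comparison measures the whole insert. Both of my inserts contain an active gene.

In mouse embryonic stem cells, a short mouse PGK marker can advance a silent, late domain where the same cassette with human PGK causes no detectable shift. That contrast is known just upstream of Ptn and may not hold elsewhere. In my human cells, the marker is a suspect that needs testing.

Why the promoters differ is unsettled. Mouse PGK might transcribe more strongly, read through into a neighboring gene, or carry sequences that act without transcription. I therefore can't count on an extra terminator to fix things.

My steps will be these.

1. I will make two independent clones carrying only the marker, at the same site and in the same orientation, since even the spacer is an extra variable.
2. I will run replicate early/late Repli-seq on these and the parent, calculating log2(early/late) for each allele in 50-kb windows.
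3. I will subtract the unedited allele from the edited one, then subtract the same difference in the parent, because homologs can differ naturally. If the region is very late and a small shift matters, I will add multi-fraction Repli-seq.
4. If the marker alone shifts timing beyond replicate variation, I will first try excising it or changing to a short human PGK cassette with a polyA signal. I won't let that promoter drive a long gene, since it too advances timing when driving the 96-kb mouse Ptn gene. I can't assume it is neutral in human cells, so I will retest after either change.

If the marker alone does nothing, I will keep it as my baseline and examine the spacer. Either way, I will credit the enhancer only with a shift beyond a matched control.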